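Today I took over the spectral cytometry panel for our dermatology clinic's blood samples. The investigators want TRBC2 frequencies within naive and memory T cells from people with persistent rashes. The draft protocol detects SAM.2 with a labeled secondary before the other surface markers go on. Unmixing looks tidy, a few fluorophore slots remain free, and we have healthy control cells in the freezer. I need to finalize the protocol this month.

Above all, I must add TRBC1 to this tube and confirm that the two stains together account for nearly every healthy αβ T cell. Unmixing cannot recover signal from antibody that never stayed bound. SAM.2 can leave a substantial share of TRBC2+ cells looking negative, sometimes over a third, and a fluorescence-minus-one tube would give me no warning. The clone does better in some laboratories than others, so I have to test it on this instrument.

First, I will give directly conjugated JOVI.1 a free slot and make sure CD3, TCRγδ and viability are covered. I will compare JOVI.1 alone and in the cocktail to detect any weakening. I also need to show that the secondary picks up only the anti-TRBC2 primary.

Next, I will thaw several healthy controls and select live, single CD3+TCRγδ− lymphocytes. Passing means two separate clouds, around 1–2% double positives, no more than roughly 3% double negatives, and TRBC2+ and TRBC1-negative frequencies within a few points of each other.

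If TRBC1 looks crisp but many cells carry neither signal, I will suspect the TRBC2 reagent and try JX1.1 or KFNM. Separation will decide my choice, since affinity alone does not predict it. Dropping the unstained cells and renormalizing would still underrepresent TRBC2.

With a passing panel, I will calculate 100 × TRBC2+ cells / all αβ T cells in each naive or memory gate.

Could I just count TRBC1-negative cells? For resting healthy controls with two clean peaks, I could split at the valley and label the negative percentage as inferred. For these patients I cannot. TRBC1 alone can create misleading dim subsets even in benign disease, and a persistent rash occasionally turns out to be a lymphoma whose cells lack both chains. The clinic samples will wait for the validated pair.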